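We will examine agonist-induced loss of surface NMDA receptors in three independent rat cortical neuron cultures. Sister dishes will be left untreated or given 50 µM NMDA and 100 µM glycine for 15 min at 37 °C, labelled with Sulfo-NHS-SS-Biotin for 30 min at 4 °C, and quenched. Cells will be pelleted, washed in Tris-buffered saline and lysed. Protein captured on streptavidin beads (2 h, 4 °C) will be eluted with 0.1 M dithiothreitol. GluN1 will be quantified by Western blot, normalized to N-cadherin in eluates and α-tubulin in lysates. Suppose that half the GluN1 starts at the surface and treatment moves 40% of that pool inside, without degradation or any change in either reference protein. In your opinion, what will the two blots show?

The design depends on biotin reaching only surface proteins. If the reagent entered the neurons, it would tag internalized GluN1 and mask the loss. However, its charged sulfonate group keeps it from crossing intact membranes, labelling at 4 °C essentially stops endocytosis, and quenching and washing remove reactive reagent before lysis. Substantial internal labelling would require widespread membrane rupture, which is unlikely so soon after a 15 min exposure, since most excitotoxic death takes hours. The eluate should therefore represent the surface pool well.

Of every 100 GluN1 subunits, 50 start at the surface. Treatment moves 20 of these inside, leaving 30 available for labelling, and 30 divided by 50 is 0.6. The lysate contains all 100 in either case, and because both reference proteins are constant, normalization preserves these proportions.

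The eluate blot should show GluN1/N-cadherin falling to about 60% of the untreated value, while the lysate blot should show no change in GluN1/α-tubulin.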